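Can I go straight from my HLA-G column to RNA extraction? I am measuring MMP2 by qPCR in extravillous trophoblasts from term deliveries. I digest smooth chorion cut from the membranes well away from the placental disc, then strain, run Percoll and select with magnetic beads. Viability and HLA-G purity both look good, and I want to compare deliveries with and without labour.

A rushed extraction can attribute syncytial RNA to extravillous trophoblasts when the starting tissue is first-trimester villi. Their covering breaks into large, multinucleated, weakly HLA-G-positive fragments that come through selection and need separating by size under a microscope. You are starting from smooth chorion taken away from the disc, however, and it has no such syncytial covering to break up. There is therefore no reason to add a picking step. Wash the eluted cells in cold PBS, lyse them promptly and run your qPCR with the normal controls.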